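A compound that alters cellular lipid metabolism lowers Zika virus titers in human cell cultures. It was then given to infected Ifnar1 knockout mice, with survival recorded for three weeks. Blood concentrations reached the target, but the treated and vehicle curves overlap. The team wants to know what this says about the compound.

A survival curve reflects only those drug effects that the animal can support. These mice cannot respond to type I interferon, which a host-directed compound may need even when its known target is lipid metabolism. An ineffective compound and an interferon-dependent one can therefore produce identical curves.

To separate them, infect knockout and wild-type bone marrow macrophages, treat with vehicle or nontoxic drug concentrations, and compare log10(vehicle titer / treated titer) between genotypes. Inhibition only in wild-type cells leaves the mouse result inconclusive. Inhibition in both makes the failure more believable.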